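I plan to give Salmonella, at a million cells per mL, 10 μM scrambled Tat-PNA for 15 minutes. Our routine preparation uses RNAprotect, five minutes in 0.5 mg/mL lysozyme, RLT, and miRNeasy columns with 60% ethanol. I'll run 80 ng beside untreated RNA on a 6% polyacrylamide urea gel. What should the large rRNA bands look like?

Whenever treated and untreated cells are compared through an extract, it is fair to ask whether the treatment changes how the extraction performs. If it does, the gel can show a difference that the cells never had. Tat-PNA can do this: when these cells are lysed in hot formamide, their 23S and 16S bands shift considerably despite column cleanup, which could be mistaken for ribosome damage. Nobody has established why.

That artifact depends on the lysis method, though, and you open your cells with lysozyme. At your dose, exposure and cell density, this preparation gives normal rRNA bands from Salmonella treated with the intact conjugate. Expect 23S and 16S to line up with their counterparts in the untreated lane, and run your routine as written.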